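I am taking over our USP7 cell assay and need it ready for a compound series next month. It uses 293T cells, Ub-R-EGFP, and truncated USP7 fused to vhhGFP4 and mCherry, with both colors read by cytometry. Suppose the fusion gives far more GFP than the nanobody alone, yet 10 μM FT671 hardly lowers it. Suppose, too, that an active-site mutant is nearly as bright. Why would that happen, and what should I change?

That pattern is a known property of these components. When bound tightly to the reporter, dead USP7 can stabilize it nearly as well as active USP7, and a potent inhibitor can appear to do almost nothing. I shouldn't blame the compound yet. Nor does the margin over nanobody alone prove catalysis, since that control is missing the whole enzyme.

The effect depends on tight binding, but I can't say exactly why. The fusion may shield the reporter or its ubiquitin chains. Under inhibitor, the tether might also allow a little remaining catalysis to sustain the signal. I needn't settle this, because weaker binding can help either way.

First, I'll put R35Q into the nanobody. That restores the inhibitor response and lowers nanobody-only stabilization about 50-fold, while costing roughly half the active fusion's stabilizing activity. E103Q works too, at slightly greater cost. I won't combine them, since the double mutant loses the benefit of tethering.

Next, I'll transfect the reporter with active, dead and no-enzyme R35Q constructs, plus mCherry alone. Untethered USP7 will show what recruitment adds. Duplicate wells get 10 μM FT671 for at least 16 hours, with vehicle in their partners.

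At 24 hours after transfection, I'll run the cells, bin them logarithmically by mCherry and fit a four-parameter curve to GFP. Using a GFP threshold set from untransfected cells, I'll compare how much mCherry each construct needs to cross it. That keeps expression differences from passing as activity.

If the dead fusion is dark but FT671 still fails, I'll check compound exposure and try lower expression. I'll start the compound series on R35Q once its dead version sits near baseline and FT671 suppresses its active version.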